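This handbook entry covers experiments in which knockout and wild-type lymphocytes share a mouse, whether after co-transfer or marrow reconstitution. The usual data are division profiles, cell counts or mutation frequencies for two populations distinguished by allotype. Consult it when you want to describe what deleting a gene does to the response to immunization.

1. Run matched wild-type-littermate:reference mixes alongside knockout:reference mixes, because competition can alter the wild-type reference itself.
2. Measure each population individually, since ratios conceal which side moved.
3. Estimate knockout minus littermate, and the difference between their reference partners, with confidence intervals across mice. Both matter because even a control-corrected gap may arise mostly in the partners.
4. Call the reference stable only if its interval excludes a meaningful share of the gap. Repeat the experiment to check, as evidence for shifts rests on one receptor in mouse B cells.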